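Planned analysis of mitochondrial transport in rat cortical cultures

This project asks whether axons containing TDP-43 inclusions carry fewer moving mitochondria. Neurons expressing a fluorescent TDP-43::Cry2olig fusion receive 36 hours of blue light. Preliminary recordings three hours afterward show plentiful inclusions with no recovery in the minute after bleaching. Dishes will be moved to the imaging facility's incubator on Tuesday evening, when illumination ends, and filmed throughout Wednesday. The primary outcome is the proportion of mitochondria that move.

Before fixing the filming schedule, we will measure how long the inclusions last. A flat bleaching trace shows only that little protein exchanges during the recording. Even with a half-life of six hours, about 99.8% of the material stays put over one minute. In nematode neurons, such inclusions can be immobile six hours after lights-off and nevertheless dissolve at roughly twelve, eventually leaving mainly nuclear fluorescence. Wednesday's movies could therefore show axons that have already lost them.

The twelve-hour estimate is qualitative and applies to low expression in worms. Results elsewhere are mixed, so these cultures need their own curve.

1. We will image at lights-off and 1, 6, 12, 16 and 24 hours later. Each time point gets its own dishes, because blue excitation can induce clustering again.
2. We will sample Cry2olig-only cultures on the same schedule. Long illumination can leave even these clusters temporarily immobile, so kinetics from brief pulses are unsuitable.
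3. We will count inclusions in a fixed length of the axon region used for filming. With N as the illuminated mean and D as the mean in age-matched dark cultures, the fraction remaining is R(t) = [N(t) − D(t)] / [N(0) − D(0)].
4. We will accept a decline as reversal only if neurons are intact and their signal is mainly nuclear.
5. We will film while R stays near one, staggering illumination to end just before each session. Pending the curve, filming will start immediately and end within six hours. Sister dishes will confirm that inclusions are present.
6. We will compare transport with dark fusion cultures and illuminated Cry2olig-only cultures, to account for harm from the fusion itself and from the light and tag.

Dishes held dark overnight will be reported separately as recovery samples. Poor transport in those dishes could reflect earlier injury, since losing inclusions need not restore function.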